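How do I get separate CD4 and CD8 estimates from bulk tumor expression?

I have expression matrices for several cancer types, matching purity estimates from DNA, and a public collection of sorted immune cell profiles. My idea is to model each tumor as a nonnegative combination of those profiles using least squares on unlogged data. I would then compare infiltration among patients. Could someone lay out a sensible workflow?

Best answer: Handle each cancer type separately, and treat your first fit as provisional.

Start with immune signature genes whose correlation with purity is -0.2 or lower, at P ≤ 0.05. Correct batch effects across tumor and reference samples together. Summarize each cell type by the median of ten or more samples, and where types correlate at 0.9 or above, keep only one. Exclude the union of the top 1% most expressed signature genes from each reference.

Next, solve for nonnegative f in every tumor by minimizing Σ_g (Y_g − Σ_c f_c X_gc)². Y is the tumor, X is the reference, g runs over genes, and c runs over cell types.

Now comes the part that is easiest to miss. Compute Pearson's r between the CD4 and CD8 estimates. If r ≤ -0.3, do the following before interpreting or merging them:

1. Identify the most expressed signature gene still present in each tumor.
2. Remove all the genes so identified from every tumor and from the reference.
3. Fit again, and repeat until r > -0.3. Carry these new estimates forward.

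This is needed because screening the reference leaves in genes that soar only in tumors. Squaring their residuals gives them enormous influence, and the solver responds by raising one T cell subset at its near twin's expense. The result looks convincingly like biology.

Publish the excluded genes with the initial and final correlations, but don't present the latter as a finding, since you selected it. Verify that few genes went and distinguishing markers remain. If you exhaust the markers or cannot clear the threshold, report T cells combined.

The cutoff is heuristic and gains against measured counts are unproven, so seek subset staining, and keep any inverse relationship it confirms. Robust or weighted regression may make the loop unnecessary, and it won't cure anticorrelation from a sum-to-one constraint. Finally, compare coefficients only across tumors, within one cell type and one cancer.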